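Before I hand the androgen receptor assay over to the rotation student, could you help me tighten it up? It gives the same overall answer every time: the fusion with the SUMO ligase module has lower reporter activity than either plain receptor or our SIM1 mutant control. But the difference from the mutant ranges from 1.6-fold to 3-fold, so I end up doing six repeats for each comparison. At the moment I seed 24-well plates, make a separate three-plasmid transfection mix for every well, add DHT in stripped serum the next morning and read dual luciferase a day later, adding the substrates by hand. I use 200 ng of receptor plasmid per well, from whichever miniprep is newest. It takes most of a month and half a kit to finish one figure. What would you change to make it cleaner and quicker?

I'd change the DNA and the mixes first. Minipreps vary in endotoxin and supercoiling, which can shift one construct against another between runs, and separate mixes add pipetting noise to every well. Make endotoxin-free midipreps of all the plasmids side by side, sequence them, and freeze aliquots. Then make one reporter and Renilla master mix, split it by receptor construct, and use each transfection mix for all its vehicle and DHT wells.

Next, titrate the receptor once, trying 5, 20, 50 and 200 ng with empty vector making up the difference. Your 200 ng may well be saturating, which can squelch the reporter and compress differences. Pick a dose on the rising part of the curve and check by blot that the three proteins are similarly expressed.

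If your module is from ZNF451, I'd also mutate both SIMs for the negative control. A SIM1 mutant can still drive enough SUMOylation in cells to repress a reporter, narrowing your difference. That may not hold for your receptor, so check both mutants against plain receptor once, by reporter and by IP and SUMO2/3 blot.

For speed, move to white 96-well plates, with about a fifth of the DNA and four wells per condition. Reverse transfecting in stripped serum saves a day. Keep to one serum lot, phenol red-free medium, counted cells within a fixed passage range, and 10 nM DHT from aliquoted stock. Fill the edge wells with PBS.

Lyse in 20 µL and try 25 to 50 µL of each substrate, checking linearity once. Use injectors if you can borrow them, since timing matters with flash reagents. Otherwise, a glow-type dual assay and a multichannel pipette are much more forgiving for a new student. Look at raw Renilla too, because androgen signalling can shift it and distort the ratio.

Put every construct on each plate and analyse log ratios paired by experiment. Run the new version once alongside the student and write down the expected DHT induction and Renilla range as pass criteria. If the spread tightens, three or four independent transfections should finish a figure in about two weeks.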